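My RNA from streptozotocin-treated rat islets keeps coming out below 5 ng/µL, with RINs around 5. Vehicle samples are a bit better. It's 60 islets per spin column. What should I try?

My best bet is that you have too few living cells, with degradation during handling on top. Streptozotocin can kill most of the islet, but the poor vehicle samples suggest a processing problem too.

1. Lyse sooner. Acinar tissue is rich in RNase, so keep the preparation cold, hand-pick twice, remove nearly all the liquid and immediately add 350 µL of RLT with 1% β-mercaptoethanol. Vortex for a minute, then extract or freeze at −80°C.
2. Reduce the dead material. If you treat in vitro, try an earlier harvest or a lower dose. In mouse islets treated overnight, a dose only modestly above the beta-selective one can kill nearly every cell. Rat islets may differ, so check a few doses with a viability stain. If you treat in vivo, a few hours of recovery culture helps, although it alters expression.
3. Concentrate the sample. Pool 100 to 150 islets if possible, use a micro column such as RNeasy Micro with DNase, and elute in 14 µL.
4. Check the measurement. NanoDrop is unreliable this low, so use Qubit RNA HS and a Bioanalyzer Pico chip.

To separate the causes, extract fresh untreated islets and a cultured cell pellet side by side. If both are poor, suspect the reagents or extraction. If only the islets are poor, it's the isolation. If both exceed RIN 8, look at treatment and harvest.

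Your existing samples may still work for qPCR with random priming and amplicons under 120 bp, or for low-input ribosomal depletion sequencing, provided RNA quality is comparable between groups.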